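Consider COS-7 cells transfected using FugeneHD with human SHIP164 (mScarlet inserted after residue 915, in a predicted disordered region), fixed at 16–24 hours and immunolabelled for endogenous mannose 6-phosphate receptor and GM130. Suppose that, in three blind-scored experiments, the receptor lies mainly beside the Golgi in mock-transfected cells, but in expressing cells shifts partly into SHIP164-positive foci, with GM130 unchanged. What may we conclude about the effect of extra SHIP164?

We may conclude that extra SHIP164 redistributes part of the mannose 6-phosphate receptor pool from the Golgi region into SHIP164-positive structures, without visibly disrupting the Golgi.

The receptor is endogenous, so its new position is not a result of overproducing the cargo. The mock transfection accounts for exposure to the reagent, and blind scoring across three experiments makes observer bias or one odd culture unlikely. Unchanged GM130 argues against the receptor simply scattering with a fragmented Golgi.

Could mScarlet be responsible? It would have to stick vesicles together or make the fusion misfold in a way that traps the receptor. Clustering is mainly a hazard of fluorescent proteins that oligomerise, whereas mScarlet is monomeric, and a disordered region is where an insertion is least likely to disturb folding. Moreover, an aggregate of misfolded cytosolic protein would have little reason to collect a membrane receptor travelling between endosomes and the Golgi. The tag is therefore an unlikely explanation, and the effect can reasonably be assigned to SHIP164.

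Because the receptor normally cycles between the trans-Golgi network and endosomes, its distribution reflects how long it spends at each stage. The shift fits with excess SHIP164 holding some of it in compartments along that route, although fixed images do not identify which step has changed. Raising SHIP164 levels is enough to alter where this receptor resides in COS-7 cells.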